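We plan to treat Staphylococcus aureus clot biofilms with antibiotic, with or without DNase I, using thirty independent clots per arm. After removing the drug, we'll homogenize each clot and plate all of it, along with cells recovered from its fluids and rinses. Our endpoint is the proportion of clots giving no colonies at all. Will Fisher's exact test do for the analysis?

Best answer: First consider whether the treatment changes what gets scored. A group of individuals registers once, and breaking it up multiplies the score. DNase I probably does this to staphylococcal clusters that survive homogenization, which is why equal colony totals can't show a lack of benefit without an enzyme-only arm and a look at aggregation.

For that to mislead you, though, your answer must depend on how many colonies a positive sample gives. Yours depends only on whether there are any, and you plate everything. Ten culturable survivors might give one colony or ten, and the clot is positive either way.

So go ahead, with no added dispersal controls. Tabulate culture-negative and culture-positive clots by arm, apply Fisher's test, and report the difference in proportions with its confidence interval.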